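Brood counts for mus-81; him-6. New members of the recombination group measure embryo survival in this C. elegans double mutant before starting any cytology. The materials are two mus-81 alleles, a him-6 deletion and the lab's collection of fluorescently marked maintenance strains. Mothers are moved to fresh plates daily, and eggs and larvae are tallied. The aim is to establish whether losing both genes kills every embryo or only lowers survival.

1. Build mus-81/hT2; him-6 using GFP-marked hT2. Avoid him-6/nT1, because the parental balancer can affect homozygotes that no longer carry it. Expect no hatching through nT1, however many eggs you count, but roughly one egg in six through hT2.
2. Use mutations outcrossed at least four times, and freeze the stock early, because him-6 destabilizes the genome.
3. Pick non-green L4s from green mothers and calculate the fraction of eggs hatching. Later generations fluctuate.
4. Compare this with the product of the single-mutant viabilities, roughly a third. A clear shortfall indicates a synthetic reduction.
5. Propagate unbalanced double homozygotes for several generations and genotype them, since a continuing line refutes complete lethality.
6. Repeat with the second allele to make a suppressor less likely.
7. Confirm any zero through another balancer or genotyped offspring of unbalanced heterozygotes. Meanwhile, name the balancer as a possible contributor.
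8. Report conflicting routes together, favoring the one supported by steps 5 and 6. The effect is unexplained, direct evidence is limited, and genetic background may contribute.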